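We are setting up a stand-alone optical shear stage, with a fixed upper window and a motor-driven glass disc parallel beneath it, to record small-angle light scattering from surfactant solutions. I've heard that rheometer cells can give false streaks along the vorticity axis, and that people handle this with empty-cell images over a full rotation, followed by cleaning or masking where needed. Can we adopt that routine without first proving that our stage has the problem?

Yes. The blanks are cheap, and they will themselves tell you whether anything more is needed.

A parallel-plate cell can produce vorticity-axis streaks with no sample in it, even between crossed polarizers. They resemble scattering from flow-aligned domains and can switch on and off as the lower glass turns, which is why a lone background image is inadequate. Your stage also sends light through moving glass, so it makes sense to look for the same behaviour.

1. Set the beam position, polarizers, exposure and gain to the values you will use with your solutions.

2. Film the empty stage through one complete turn of the disc. This is the step that counts most. Inspect individual frames, because averaging can wash out a brief streak.

3. If you find streaks, record a reference sample, then try cleaning the optics or imaging at a clear disc position. Cleaning may or may not help, as grime is just one candidate alongside scratches and stress birefringence.

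4. Repeat the empty turn and rerun that sample to see what changed.

5. For streaks you cannot remove, masking is one workable choice. Read the sector widths off the blanks and exclude those sectors before computing intensity against azimuth. Keep the mask and scattering-vector band identical across the images you compare.

6. State the excluded angles. Give the angles of any lobes only when every peak can be found reproducibly, and mark other patterns as unresolved.

Don't apply a mask merely as a precaution, since it throws away whatever your solutions scatter in those directions. If all blanks are clear, and a sample streak outlasts cleaning and reloading and responds consistently to shear, keep it and investigate it as structure.

Put the full-turn blank in your protocol from the first day, and mask only where it shows a streak you cannot get rid of.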